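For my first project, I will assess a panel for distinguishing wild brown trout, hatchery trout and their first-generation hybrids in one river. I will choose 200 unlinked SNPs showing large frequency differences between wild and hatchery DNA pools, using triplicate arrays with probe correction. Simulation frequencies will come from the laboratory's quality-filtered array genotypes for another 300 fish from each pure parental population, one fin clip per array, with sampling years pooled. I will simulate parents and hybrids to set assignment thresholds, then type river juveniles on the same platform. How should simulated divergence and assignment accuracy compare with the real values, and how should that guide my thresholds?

My first worry is the winner's curse. By choosing the 200 largest pool differences, I favor SNPs whose measurement errors happened to exaggerate divergence, and triplicates and probe correction only reduce that. If I simulated from those pool estimates, accuracy would look too good. But my simulation frequencies come from different fish, so the selection errors do not carry over. The chosen SNPs will probably show smaller differences than they did in the pools, and those are the values I will use.

Could the reference measurements distort divergence themselves? One clip per array means individual genotypes, so I am counting alleles without the compression that pooled intensities can introduce. With 600 allele copies per population, the standard error of a frequency is at most about 0.02, and that of a difference about 0.03. Against large differences, this adds very little spurious divergence. Quality filtering should leave few miscalls, and the juveniles will be typed on the same platform.

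Pooling years averages over any drift between cohorts, especially in the hatchery, so real fish may scatter somewhat more than simulated ones. I can compare that with the separation available. If frequency differences were around 0.4, purely for illustration, an F1 would differ from either parental mean by 80 allele copies across 200 loci. The standard deviation within a class would be at most about 10, putting the midpoint about four standard deviations away. Modest drift, acting in different directions across loci, would hardly close that gap, and using unlinked markers makes independent simulation reasonable. Backcrosses would be harder to distinguish, but they lie outside the three classes I am assessing.

I therefore expect simulated divergence and accuracy to be close to the real values for this panel, with little risk of enough optimism to matter. I will set thresholds from the simulations at my chosen error rate, without a bias correction, and type the juveniles as planned.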